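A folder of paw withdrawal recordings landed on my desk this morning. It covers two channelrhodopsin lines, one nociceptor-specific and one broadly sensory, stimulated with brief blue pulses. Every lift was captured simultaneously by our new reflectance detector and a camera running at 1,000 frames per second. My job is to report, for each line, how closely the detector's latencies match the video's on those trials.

Do I need more than pulses? I would if I were judging whether these lines respond alike, since abrupt light can mask differences that slow ramps expose in median latency or an animal's trial-to-trial scatter. But I am comparing two instruments timing the same lift. Whatever the waveform did to the afferents, both instruments saw the resulting movement.

These recordings will do. I'll subtract video latency from detector latency for each trial, plot the differences against the paired means, and report bias and limits of agreement by line, accounting for repeated trials within mice.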